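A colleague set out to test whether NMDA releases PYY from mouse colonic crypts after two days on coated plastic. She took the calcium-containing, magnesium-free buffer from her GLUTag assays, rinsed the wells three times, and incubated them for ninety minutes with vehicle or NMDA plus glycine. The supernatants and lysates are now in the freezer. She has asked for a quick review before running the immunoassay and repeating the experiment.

Percentage secretion is only meaningful if the crypts stay attached until lysis. Without Mg²⁺ they can detach rapidly, even with calcium present and even though GLUTag cells cope. Losing half the lysate would nearly double apparent release, so she should check these samples for reduced total PYY. For the repeat, she should rinse and stimulate in 1.2 mM Mg²⁺, lowering the stimulation level only if spare wells retain their crypts and secrete normally through the full procedure. Evidence for this detachment is thin, so she should count the same fields before and afterwards.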